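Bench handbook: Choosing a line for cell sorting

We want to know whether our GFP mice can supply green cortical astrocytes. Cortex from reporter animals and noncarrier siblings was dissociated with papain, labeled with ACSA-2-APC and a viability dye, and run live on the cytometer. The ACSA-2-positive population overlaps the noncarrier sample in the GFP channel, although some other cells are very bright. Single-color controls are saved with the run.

Ordinary gating answers this question. Astrocytes can be falsely negative when aldehyde-fixed brain is stained with anti-GFP, which is why such sections deserve a comparison with and without heat retrieval (80°C for 15 minutes in 0.1 M Tris, pH 8.0, and 50 mM glycine, before blocking). These cells were never fixed, and their GFP was read directly, so epitope masking cannot explain the result.

1. Apply compensation from the single-color controls so that spillover is not scored as signal.
2. Keep viable single cells, because dead cells and doublets can create false positives.
3. Gate on ACSA-2 without reference to GFP, so that dim astrocytes stay in the denominator.
4. Place the GFP boundary using noncarrier astrocytes, which have the relevant autofluorescence.
5. Divide double-positive events by all ACSA-2-positive events for each animal to obtain the labeled fraction.

The bright cells show that the instrument detects GFP. If the astrocyte fraction stays at background, choose another line for sorting.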